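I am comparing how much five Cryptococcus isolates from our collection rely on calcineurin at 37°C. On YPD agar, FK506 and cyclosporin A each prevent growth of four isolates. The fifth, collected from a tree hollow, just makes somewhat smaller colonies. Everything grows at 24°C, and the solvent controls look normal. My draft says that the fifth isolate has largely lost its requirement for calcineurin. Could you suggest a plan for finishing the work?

Hold that sentence until you have deleted the catalytic subunit gene, CNA1, and expect a worse defect than the drugs produced. Each drug must enter, escape efflux, and bind enough of its partner, FKBP12 for FK506 or cyclophilin A for cyclosporin A. Both can fall short in the same isolate. Your sensitive isolates establish that the stocks work, but reveal little about inhibition inside the fifth.

1. Obtain two independent deletions in every background. Complement at the native locus if possible, because ectopic copies may rescue only some phenotypes.
2. Spot fivefold dilutions of parents and mutants on vehicle, 1 µg/mL FK506, and 100 µg/mL cyclosporin A. Incubate sets at 24°C and 37°C for 48 hours.
3. Score dependence as untreated mutant against untreated parent, allowing for any defect at 24°C. A loss of n spots is roughly a 5^n-fold reduction, so three spots means about 125-fold.
4. Set the untreated mutant beside the treated parent. Poorer mutant growth suggests incomplete inhibition. If a drug harms the mutant further, suspect additional targets, especially with FK506.
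5. Compare mutants across isolates, since real differences in dependence can coexist with incomplete inhibition.
6. Shift the 37°C plates to 24°C for another 48 hours. Regrowth indicates arrest, while its absence suggests death.
7. Follow triplicate shaken liquid cultures at both temperatures for up to 96 hours. Even if the fifth isolate's mutants retain some growth on agar, they may do as badly as the others in liquid.

For now, describe the drug effect as a probable lower bound, which fails if off-target toxicity dominates. Support for the gap is qualitative and narrow, so no correction factor can replace step 4. Uptake, efflux, and partner abundance remain untested explanations. In your sensitive isolates, drugs and deletion may well agree.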